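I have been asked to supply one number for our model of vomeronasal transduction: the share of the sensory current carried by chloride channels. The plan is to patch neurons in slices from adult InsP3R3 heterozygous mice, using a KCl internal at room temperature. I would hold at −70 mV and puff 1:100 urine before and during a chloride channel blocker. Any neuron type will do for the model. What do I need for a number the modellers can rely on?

I need a bigger current first. Urine will give me about 3 pA, leaving the model resting on a tiny difference. In responsive apical neurons, 10 nM 17β-estradiol 3,17-disulfate (E1050) gives several hundred picoamperes. Responders might be harder to find, so I'll count them and check that about five pulses, 4 min apart, stay large and steady. Amplitudes vary widely between cells, so each cell gets its own 1 − I(drug)/I(control), with recovery confirmed on washout. If the check passes, I'll try E1050 for the chloride estimate.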